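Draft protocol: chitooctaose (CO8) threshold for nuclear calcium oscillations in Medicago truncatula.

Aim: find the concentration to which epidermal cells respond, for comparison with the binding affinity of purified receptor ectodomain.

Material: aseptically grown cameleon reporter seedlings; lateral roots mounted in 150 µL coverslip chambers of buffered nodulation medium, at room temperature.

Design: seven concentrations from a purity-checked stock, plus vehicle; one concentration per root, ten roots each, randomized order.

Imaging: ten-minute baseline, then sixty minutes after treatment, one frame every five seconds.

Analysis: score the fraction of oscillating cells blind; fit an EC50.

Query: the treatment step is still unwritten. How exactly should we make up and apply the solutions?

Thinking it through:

The obvious step is to pipette a concentrate into the chamber, but the comparison with affinity requires that the cells see intact CO8 at the stated concentration for an hour. At 1 nM, the chamber holds only 150 femtomoles, so I need to consider what could remove that much.

Receptor binding looks minor. Ten thousand cells with ten thousand sites each would capture about 0.2 femtomoles, which matters only at low picomolar doses. Diffusion across a 100 µm unstirred layer takes under a minute. The purity check covers contaminating short oligomers in the stock, and aseptic growth makes microbial consumption unlikely.

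However, roots secrete their own chitinases, and CO8 is a good substrate. A few nanograms of enzyme in this chamber would be about 1 nM. Assuming a catalytic efficiency of 100,000 to a million per molar per second, the half-life would be between two hours and ten minutes, and probably shorter at the wall. Below enzyme saturation, that fractional loss is the same at every dose. The products include CO4 and CO5, which also trigger oscillations in Medicago, so a static bath could give a tidy EC50 for a changing mixture. My enzyme level is a guess, but I think the risk is substantial enough to determine the method.

I would therefore apply CO8 by continuous, single-pass perfusion. Prepare each dilution that day from fully dissolved stock, in fresh medium that has never touched roots, using low-binding tubes and matched vehicle. Perfuse vehicle at about 0.5 mL per minute throughout the baseline, then switch to the final concentration at the same flow for sixty minutes. That replaces a chamber volume every twenty seconds or so and needs about 30 mL per root.

As one check, I would analyse effluent by LC-MS at the lowest measurable dose for intact CO8 and shorter fragments. Since flow cannot exclude cleavage within the wall, I would report the EC50 as an apparent potency for supplied CO8.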